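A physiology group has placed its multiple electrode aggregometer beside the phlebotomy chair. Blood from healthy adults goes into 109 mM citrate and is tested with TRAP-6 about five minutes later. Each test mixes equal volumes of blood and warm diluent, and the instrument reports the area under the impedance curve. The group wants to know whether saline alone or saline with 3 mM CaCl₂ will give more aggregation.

Each reading equals that diluent's rested response multiplied by the fraction available at the time of testing. Call the rested saline response S. Calcium raises the rested response to roughly 1.1S. At five minutes, however, the available fraction is about 1 with saline and 0.7 with calcium, for reasons unknown. Calcium therefore yields 1.1S × 0.7, or about 0.8S, while saline yields S. So use plain 154 mM NaCl here, and reserve calcium for blood rested 30–120 minutes. This reversal is inferred from limited evidence, so check both diluents on split samples at five and 30 minutes.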